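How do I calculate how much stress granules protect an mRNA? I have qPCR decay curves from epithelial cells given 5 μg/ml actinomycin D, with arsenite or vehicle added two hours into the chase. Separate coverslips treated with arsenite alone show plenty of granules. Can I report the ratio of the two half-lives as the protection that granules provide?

Best answer: Your chase cells may have had hardly any granules. Two hours of actinomycin D at that dose can block assembly, and your coverslips omit it.

The drug sends nuclear HuR and TIA-1 into the cytoplasm, where they probably help keep free mRNA soluble. Confirming stress signaling would not settle this. The PKR inhibitor C16 causes the same migration, and at 5 μM for an hour beforehand it can largely prevent granules despite full eIF2α phosphorylation.

Repeat the imaging on your exact chase schedule, including vehicle, actinomycin D alone and arsenite alone. Work out mean nuclear HuR divided by mean cytoplasmic HuR per cell, and look for a fall from the matching control. Detect granules with an antibody to endogenous YB-1.

If granules are missing, your half-life ratio cannot measure their protection. Try shorter exposures, verifying that transcription stops while HuR stays nuclear, or measure decay by metabolic labeling. The HuR connection rests on correlation in a single line, which is another reason to image your own cells.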